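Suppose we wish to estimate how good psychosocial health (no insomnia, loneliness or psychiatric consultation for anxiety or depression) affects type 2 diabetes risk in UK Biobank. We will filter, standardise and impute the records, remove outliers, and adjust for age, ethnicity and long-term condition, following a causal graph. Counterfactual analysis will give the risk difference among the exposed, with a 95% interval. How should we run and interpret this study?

I'll start with what each step does besides its intended job. Filtering out baseline diabetes puts exposure before diagnosis, while narrowing the population described. Standardising only changes units, so it cannot create an association. Imputation can blur covariates, but age, ethnicity and long-term condition are nearly complete, so its influence should be small once refusal and don't-know codes are treated as missing. Outlier removal could discard rare categories or high-risk people if applied indiscriminately, so I'd confine it to implausible continuous values.

Could the estimator itself manufacture a risk difference? It would need poor overlap, a badly misspecified model or a coding error. With three simple covariates and very large groups on both sides, I can compare people almost exactly within strata, leaving little room for such an artefact. Shuffling the exposure labels and rerunning the pipeline should return approximately zero. That would check the machinery, although it would not validate the graph.

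Adjustment has its own side effects. Long-term illness may partly result from earlier distress, so controlling for it can remove some real effect, while omitted deprivation, sex or adiposity can leave confounding. I'd expect these to change the size of the estimate more readily than its direction, and would add them in a sensitivity analysis.

I would run the study as planned, defining exposure as the absence of all three problems and comparing it with having at least one. I'd match or standardise to the healthy group's covariates, check balance, and estimate incident diabetes over a common follow-up period, with an interval appropriate to that estimator. I expect a modestly negative risk difference. A value of minus one percentage point, for illustration, would mean one fewer case per hundred psychosocially healthy participants than they would otherwise have experienced, provided the graph is adequate. The 95% interval describes sampling uncertainty under that assumption.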